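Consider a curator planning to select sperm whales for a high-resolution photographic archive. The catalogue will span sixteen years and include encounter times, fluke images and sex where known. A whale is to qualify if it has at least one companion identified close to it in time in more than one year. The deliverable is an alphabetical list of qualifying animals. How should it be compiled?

The task invites pooling many years of connections without letting any expire. This preserves the existence of relationships while hiding changes in their strength. In kinship work, it can combine gradually merging units and make members appear less related on average.

Such lumping may well occur in this catalogue. To cause an error, however, it must affect something that depends on where one unit ends and another begins. The curator asks only whether each whale has a repeated companion. That answer is identical whether two sets are counted jointly or separately.

The ordinary rule is therefore sufficient. Across all sixteen years, link whales identified within two hours of each other in at least two years. Select every animal with one or more links, and sort the list.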